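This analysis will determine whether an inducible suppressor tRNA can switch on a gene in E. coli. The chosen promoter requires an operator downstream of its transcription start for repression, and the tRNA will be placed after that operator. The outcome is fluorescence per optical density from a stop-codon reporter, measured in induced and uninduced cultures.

The usual design trusts RNase P to remove the transcribed operator, but this 5′ extension can abolish suppression. We will therefore insert a hammerhead ribozyme after the operator, cleaving immediately before the tRNA's first nucleotide. The junction will have no spacer, and the ribozyme's 5′ arm will complement the tRNA's first several bases. Because evidence for generality is thin, we will compare active, dead and absent ribozymes, with and without inducer, using a constitutive suppressor to validate the reporter. A native leader is untested and will not be assumed to work.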